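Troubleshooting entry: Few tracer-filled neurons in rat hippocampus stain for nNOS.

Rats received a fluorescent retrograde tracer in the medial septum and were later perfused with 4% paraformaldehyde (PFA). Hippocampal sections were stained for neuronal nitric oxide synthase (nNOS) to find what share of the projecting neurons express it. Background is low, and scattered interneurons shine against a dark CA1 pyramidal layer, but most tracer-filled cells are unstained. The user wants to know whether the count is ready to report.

The dark pyramidal layer is the clue. CA1 pyramidal cells contain nNOS that shows after light fixation but is hidden by 4% PFA, probably through epitope masking. Your projection neurons may be hidden too. Bright interneurons prove only that strong expressers are detectable.

To correct this, prepare new tissue with brief fixation in 1% PFA in 0.1 M phosphate buffer, pH 7.4. Omit the 4% perfusion, since merely shortening the post-fix may recover nothing. As an unvalidated pilot, immerse fresh blocks at 4°C for one, two or four hours, and keep the shortest time that preserves structure and tracer throughout. Stain 4% tissue in the same batch. Positive counts can roughly double in mice, but the gain with your rats and antibody needs checking.

For each rat, report the fixation and 100 × double-positive somata / all tracer-filled somata. Use thin confocal planes to exclude newly visible pyramidal dendrites. Treat the result as a minimum, because some neurons stain only in their processes.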